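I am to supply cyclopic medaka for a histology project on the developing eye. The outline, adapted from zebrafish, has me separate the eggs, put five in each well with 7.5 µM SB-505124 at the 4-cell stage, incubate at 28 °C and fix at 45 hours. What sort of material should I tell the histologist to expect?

Any promise I make would rest on a starting stage tested in some other animal. The same pathway can be present in two embryos without both surviving its inhibitor at the same age, so I need information about this species.

For medaka, that information is thin but discouraging. Exposure before the blastula stage reportedly causes unexplained disintegration, and four cells is well before it. As written, the outline is likely to give me debris and few heads to section.

I will hold the drug back until the eggs are blastulae, at stages 10–11, checking their appearance from about six hours and leaving out stragglers. Before gastrulation I will add 7.5 µM and keep it there until fixation. On that schedule, I can tell the histologist to expect intact embryos with missing somites and severe nervous system defects, many of them cyclopic.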